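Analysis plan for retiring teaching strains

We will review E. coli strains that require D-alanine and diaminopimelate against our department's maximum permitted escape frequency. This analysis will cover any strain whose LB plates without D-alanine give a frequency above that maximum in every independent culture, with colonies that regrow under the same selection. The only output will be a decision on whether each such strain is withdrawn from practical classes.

The LB data will be sufficient for this decision. A second medium is needed when a strain appears to pass, since some of these auxotrophs give around ten times more D-alanine-independent colonies on brain-heart infusion agar containing sucrose and magnesium. Approval would rest on the higher confirmed frequency from the two media, together with persistence under the conditions of use.

Every strain covered here is already over the limit on LB. The higher of two frequencies cannot be below the LB value, so no result on the other agar could rescue it.

For each culture, we will divide the count without D-alanine by the count on fully supplemented LB, correcting both for dilution. We will check the records to verify that cells were washed and that counts had stopped rising. Each value will be listed beside the limit and identified as an LB measurement. We will not use these values to judge the worth of any individual deletion.

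Strains meeting these criteria will be withdrawn without further plating.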